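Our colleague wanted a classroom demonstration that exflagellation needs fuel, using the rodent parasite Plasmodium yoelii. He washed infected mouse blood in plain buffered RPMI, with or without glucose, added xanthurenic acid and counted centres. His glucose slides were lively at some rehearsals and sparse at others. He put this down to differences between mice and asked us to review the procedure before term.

Most people would simply repeat the rehearsal with more mice, but the medium deserves attention first. It contains no serum, and in P. falciparum that makes exflagellation unpredictable however much glucose is present. Returning to the conventional 10% would probably spoil the demonstration, because it puts roughly 500 µM glucose on the supposedly unfuelled slide.

He should try 0.1% serum, or 10 µL per 10 mL, in three quick 37°C washes and in the activation medium, giving one arm 2 g/L glucose. That trace carries only about 5 µM glucose, whereas P. falciparum needs around 100 µM for half its maximal response.

This recommendation comes from one P. falciparum strain in human serum and may not transfer to P. yoelii. He should therefore dilute his serum from 10% down to 0.1% and zero, testing both arms on at least three independent blood samples. A level is suitable for class if the glucose slide consistently equals a same-blood control with glucose and 10% serum, while the other slide shows no centres.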